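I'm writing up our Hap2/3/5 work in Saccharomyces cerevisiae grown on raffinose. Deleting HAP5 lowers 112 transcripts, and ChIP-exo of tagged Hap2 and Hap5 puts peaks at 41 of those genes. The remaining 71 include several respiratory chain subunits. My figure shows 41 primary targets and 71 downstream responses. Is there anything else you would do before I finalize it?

Reopen the 71. ChIP-exo can miss roughly a third of this complex's sites, even with several subunits tagged, especially from 200 bp upstream to 100 bp downstream of the start site.

Search both strands for CCAAT and relabel peakless genes with proximal matches as candidate direct targets, starting with the respiratory genes. Only genes lacking both motif and peak are likely indirect. Among your 41, discount diffuse gene-body signal. Independent ChIP-seq may confirm many candidates, but cannot eliminate the others.

Because CCAAT also occurs by chance, test occupancy by UV footprinting:

1. Collect deep, replicated CPD-seq from irradiated cells and naked DNA, normalizing by total dipyrimidine reads.
2. Around each motif, on both strands, calculate cell − naked and log2[max(cell, 10)/max(naked, 10)] per position.
3. Select positions by information gain and train a random forest on known sites versus several thousand motifs at least 100 bp inside coding regions.
4. Count misses and false positives in cross-validation, then score every motif.
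5. Confirm that footprints disappear in your deletion strain, kept out of training.

Weak footprints can escape detection, and proving regulation takes motif mutation.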